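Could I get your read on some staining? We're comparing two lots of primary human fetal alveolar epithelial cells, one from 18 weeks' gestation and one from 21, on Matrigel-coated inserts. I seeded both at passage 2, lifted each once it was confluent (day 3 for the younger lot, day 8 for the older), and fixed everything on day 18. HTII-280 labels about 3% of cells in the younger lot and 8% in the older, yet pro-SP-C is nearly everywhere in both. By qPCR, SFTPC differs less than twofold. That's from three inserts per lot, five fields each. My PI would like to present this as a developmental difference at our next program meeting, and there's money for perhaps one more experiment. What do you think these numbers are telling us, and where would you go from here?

I wouldn't call this developmental yet. The younger lot had three days submerged and the older eight. In fetal cultures, HTII-280-positive cells can keep accumulating after confluence and do so better submerged, so the earlier airlift could explain your gap. With one donor per age, so could donor variation.

Both lots may be largely immature distal cells, which express pro-SP-C with little HTII-280, and a sub-twofold SFTPC difference is unconvincing. Check the widespread staining against a no-primary control and SFTPC-negative cells.

The timing effect may depend on your medium, so I'd spend the money testing it. Seed both lots to be confluent by day 3, lift half of each on day 3 and half on day 8, and fix at airlift and day 18. Count blind, per area as well as per nucleus. If the gap closes on matched schedules, timing probably explains it. If it persists, you have a lot difference, and attributing it to age needs at least three donors per age. For the meeting, present it as preliminary.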